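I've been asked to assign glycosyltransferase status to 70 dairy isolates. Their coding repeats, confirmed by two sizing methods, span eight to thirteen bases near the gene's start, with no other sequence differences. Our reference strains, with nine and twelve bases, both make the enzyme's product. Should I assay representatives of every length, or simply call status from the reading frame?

Length errors would be the first worry, but two methods agree.

I would be letting a precondition stand for an activity, which overcounts if something can meet the first and fail the second. That happens in one phosphorylcholine transferase, where an extra glycine codon keeps the frame but eliminates detectable modification. To mislead me, though, it needs an in-frame length whose activity hasn't been shown.

Do I have one? Between eight and thirteen, only nine and twelve are in frame, and both are proven active in this very gene. Nothing is left unresolved.

I'll call from sequence, with no further assays. Nine and twelve go down as ON, and eight, ten, eleven and thirteen as OFF.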